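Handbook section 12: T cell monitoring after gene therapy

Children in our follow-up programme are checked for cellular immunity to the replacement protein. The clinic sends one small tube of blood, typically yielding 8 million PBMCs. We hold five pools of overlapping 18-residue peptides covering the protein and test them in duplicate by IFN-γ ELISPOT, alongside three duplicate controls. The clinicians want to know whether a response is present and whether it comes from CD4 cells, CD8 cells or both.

1. **Capture CD8 cells from the entire sample.** Rock PBMCs (6 million/ml in PBS with 2% serum) with five to ten washed anti-CD8 Dynabeads per expected CD8 cell for 20 minutes at 4°C. Two separate depletions would require twice the blood.
2. **Clear the unbound cells twice on the magnet and pellet them for CD4 testing.** Capturing CD4 cells instead may cut their spots threefold.
3. **Wash the captured cells twice and retain their beads.** Without extra presenting cells, they perform about as well as CD4-depleted PBMCs.
4. **Give each fraction 1 ml of medium per 5 million starting cells.** A typical tube then fills sixteen 100 µl wells per subset.
5. **Dose each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4.** The lower dose can miss CD8 responses, while the higher may reduce CD4 counts to a third.
6. **Develop after 24 hours.** Report per 500,000 starting PBMCs so that visits are comparable.
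7. **Qualify the procedure in known responders.** Evidence on CD4 losses and weak responses is thin, so compare against conventional depletions and titrate with matched DMSO.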